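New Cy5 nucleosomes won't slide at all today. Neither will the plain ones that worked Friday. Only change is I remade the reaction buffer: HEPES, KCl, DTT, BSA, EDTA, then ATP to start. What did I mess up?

It looks like you left out the magnesium. The remodeller needs Mg-ATP, and your EDTA will mop up any traces, which explains why both substrates failed.

Add MgCl2 to Friday's concentration, or about 2 mM above your ATP and EDTA combined. With 1 mM ATP and 0.1 mM EDTA, 3 mM is fine. You can supplement the buffer you already made. Test the plain and Cy5 nucleosomes side by side, each with a no-ATP control.

If magnesium went in and just missed your list, check that you didn't overshoot the EDTA, then check the KCl dilution and that the HEPES was adjusted to the right pH. If those are fine, try fresh ATP and enzyme aliquots, using any leftover Friday buffer as a control.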